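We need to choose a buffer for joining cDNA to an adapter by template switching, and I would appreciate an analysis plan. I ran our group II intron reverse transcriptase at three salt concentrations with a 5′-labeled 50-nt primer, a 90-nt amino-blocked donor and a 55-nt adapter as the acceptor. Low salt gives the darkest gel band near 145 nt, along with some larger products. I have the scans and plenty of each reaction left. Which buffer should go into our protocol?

Most people would pick the lane with the largest share of signal at 145 nt. That could select the buffer that best promotes side reactions. The enzyme can jump to another donor, internally or at its end despite the block, and some internal entries give the size you expect. Leftover primer may also initiate at a donor end, producing about 140 nt. None of these molecules carries your adapter, so base the choice on sequenced band contents.

First, rerun each buffer with a no-adapter control and a primer-plus-adapter control, and assess primer annealing on a native gel. Look near both 145 and 180 nt in the no-adapter lanes.

Next, quantify U, the completed 90-nt copy plus its slightly longer non-templated products, omitting primer and partial copies. Partition all the signal above it into regions, each with intensity I. End labeling means that no length correction is needed.

Then comes the decisive work. Cut out each region for each buffer, amplify it in a way that recovers molecules with or without adapter, and sequence it. Let c be the proportion of reads that start with a correctly primed, complete donor copy. Let a be the proportion of all reads where such a copy carries on into adapter. Accept a few extra bases at the junction, usually A, and score each molecule once. State whether you count adapter reached after a second donor copy.

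Rank the buffers by 100 × Σ(I × a) / [U + Σ(I × c)]. With about 100 independent reads per region, the proportions are uncertain by roughly ten percentage points, so close contenders need more.

Finally, compare the donor-derived signal you infer with each no-adapter lane, expecting loose agreement because the templates compete. Where both indicate negligible side products, you can rely on gels for that buffer. Without reads, longer-product fractions are only upper bounds, and control subtraction is approximate.

Low salt may still win. The evidence for mixed bands rests on one enzyme with a slight primer excess, the weighting has not been validated, and amplification bias could sway a narrow ranking.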